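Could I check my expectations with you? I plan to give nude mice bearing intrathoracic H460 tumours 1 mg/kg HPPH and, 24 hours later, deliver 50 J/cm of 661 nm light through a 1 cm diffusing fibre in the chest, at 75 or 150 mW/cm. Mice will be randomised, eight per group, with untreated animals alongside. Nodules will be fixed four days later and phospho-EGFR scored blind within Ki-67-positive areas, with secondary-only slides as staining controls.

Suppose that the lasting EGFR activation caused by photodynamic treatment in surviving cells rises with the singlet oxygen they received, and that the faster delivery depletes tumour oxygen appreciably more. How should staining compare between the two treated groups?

On your assumptions, the 75 mW/cm group should show stronger phospho-EGFR staining in the surviving, Ki-67-positive areas than the 150 mW/cm group, with both probably above untreated tumours.

Both groups get the same drug dose and total light, delivered over about 11 minutes or about 5.5 minutes. Making singlet oxygen also needs molecular oxygen, and if the faster delivery uses it up more quickly than the blood replaces it, more of that light is wasted. The slower delivery therefore yields more singlet oxygen per joule, and its survivors should carry more lasting activation. It may kill more cells too, but you are scoring within proliferating areas, so extra necrosis won't simply dilute the signal.

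I do wonder whether the brighter light could injure tissue and activate EGFR by itself, since you have no light-only group. That would have to be through heating, as 661 nm light does little photochemistry without a sensitizer. Tissue absorbs this wavelength fairly weakly, though, and 150 mW spread along a centimetre of diffuser is a modest output for photodynamic therapy. My rough estimate is a few degrees of warming close to the fibre, for under six minutes. To reverse the ranking, that brief, local warming would need to leave an EGFR signal across the sampled nodules four days later that outweighed an appreciable difference in singlet oxygen. That seems unlikely. It would also add staining to the 150 mW/cm group, so it couldn't falsely produce the pattern you expect.

So I would keep the design and compare blind scores with each mouse as the unit, averaging its nodules. How clearly eight mice per group resolve the gap depends on its size and their variability, but the expected order is 75 mW/cm highest, then 150 mW/cm, then untreated.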